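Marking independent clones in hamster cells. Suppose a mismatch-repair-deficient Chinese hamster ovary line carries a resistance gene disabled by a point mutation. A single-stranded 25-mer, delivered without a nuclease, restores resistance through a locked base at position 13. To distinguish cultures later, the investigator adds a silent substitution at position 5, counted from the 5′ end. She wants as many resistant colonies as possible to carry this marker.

Selection does not guarantee the marker, because the oligo's 5′ arm is apparently cut off internally after annealing. With an ordinary backbone, expect most survivors to lack it. For a marker at position k, make the three linkages from k to k+3 phosphorothioate, here those joining bases 5 through 8. This shields the bonds whose cleavage would detach the marker. A more central block leaves some exposed, while a terminal block gives no benefit. Since this rule rests on one mouse locus, check retention by sequencing protected and unprotected hamster colonies.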